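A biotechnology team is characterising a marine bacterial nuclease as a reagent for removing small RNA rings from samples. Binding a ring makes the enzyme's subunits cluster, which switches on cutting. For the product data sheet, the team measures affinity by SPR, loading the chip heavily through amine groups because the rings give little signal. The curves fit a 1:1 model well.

SPR cannot distinguish ligand that dissociates intact from ligand that is cut and quickly released.

Which way might this KD be wrong? It may be many times too high. Although clustering might seem to trap rings, packed subunits activate cleavage and shed signal faster.

What should the team change? They should repeatedly halve the coupling concentration, refit each surface, and report the value at which KD stops decreasing.

How can they verify it? A non-cleavable ring should give about that value regardless of loading. If its KD also shifts, they should investigate avidity or mass transport.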